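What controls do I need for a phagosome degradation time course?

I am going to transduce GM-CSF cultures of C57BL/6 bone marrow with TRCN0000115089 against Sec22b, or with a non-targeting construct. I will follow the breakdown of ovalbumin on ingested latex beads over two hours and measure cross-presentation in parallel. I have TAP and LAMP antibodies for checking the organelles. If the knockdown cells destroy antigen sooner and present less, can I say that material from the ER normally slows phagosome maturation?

The usual approach is to confirm the knockdown, show normal ER and lysosome stains, and assign whatever changes to ER delivery. Its flaw is that those stains miss another compartment. In exactly your cells, this hairpin almost abolishes peripheral staining for insulin-regulated aminopeptidase (IRAP) and syntaxin 6, which mark storage endosomes, while TAP and LAMP look normal.

That bears directly on your readouts. Dendritic cells from IRAP-knockout mice mature their phagosomes sooner, degrade antigen faster and cross-present poorly, although calnexin and TAP reach their phagosomes normally. The whole pattern you describe can therefore occur with ER delivery working.

Here is what I would do.

1. Set aside knockdown and non-targeting cells from the cultures used for the time course, and fix them together.
2. Co-stain one set of coverslips for Sec22b and IRAP, and another for Sec22b and syntaxin 6.
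3. Image both groups with identical confocal settings and no saturated pixels, so that intensities can be compared.
4. Outline individual cells and measure Sec22b and the peripheral marker signal in each.
5. Plot each marker against residual Sec22b, one point per cell. Look hardest at the well-depleted cells, because the less Sec22b a cell keeps, the weaker both markers become.
6. Treat marked loss in those cells as flagging the confound. If both markers are preserved there, this confound is unlikely and the usual reading is reasonable on that count.

Expect to see the loss. It will make your phenotype ambiguous without explaining it, since how much IRAP loss contributes in knockdown cells, if at all, is not established. Adding back shRNA-resistant Sec22b is a sensible specificity control, but it would not identify the responsible route.

Write up faster degradation and weaker presentation as effects of the knockdown, and name ER delivery as the cause only when you have separate evidence for it.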